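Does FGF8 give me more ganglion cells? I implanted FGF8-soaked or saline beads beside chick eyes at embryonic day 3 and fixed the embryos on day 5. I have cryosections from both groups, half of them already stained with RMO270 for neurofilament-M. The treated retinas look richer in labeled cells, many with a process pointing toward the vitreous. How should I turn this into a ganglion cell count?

Most people would tally the RMO270-positive cells, but that measures young neurons of mixed type. Neurofilament-M, like RA4, appears temporarily in precursors of every retinal neuronal class, so a general rise in neurogenesis could produce your picture. Those processes settle nothing, since amacrine and horizontal precursors also travel toward the vitreous.

Take spare central sections from stage-matched embryos, at a fixed distance from the optic nerve head. Stain with mouse anti-Islet1 (1:50), rabbit anti-Prox1 (1:5,000) and DAPI. In thin confocal planes, count nuclei that have Islet1 but lack Prox1, across the whole retinal thickness. Prox1 removes the horizontal cells. Hu C/D can replace Islet1, provided you use it for both groups.

Your beads might also speed development, bringing forward cholinergic amacrine cells that normally become detectable on day 6. These pass the Islet1/Prox1 test, so exclude cells with choline acetyltransferase or cross-check with Brn3a. Finally, confirm in both groups that Islet1 does not overlap with AP2α, because Islet1 loses specificity once the tissue matures beyond about day 6.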